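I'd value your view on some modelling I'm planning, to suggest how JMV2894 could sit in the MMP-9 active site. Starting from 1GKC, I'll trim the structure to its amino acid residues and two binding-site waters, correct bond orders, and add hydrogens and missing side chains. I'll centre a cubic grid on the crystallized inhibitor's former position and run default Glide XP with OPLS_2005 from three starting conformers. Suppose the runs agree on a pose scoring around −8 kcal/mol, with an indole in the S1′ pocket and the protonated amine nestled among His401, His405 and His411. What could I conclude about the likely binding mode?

Glide scores a ligand against a grid built from whichever atoms you leave in the receptor. In MMP-9, His401, His405 and His411 hold the catalytic zinc, which the inhibitor in 1GKC chelates. If you keep only amino acid residues and two waters, that zinc is deleted, and adding hydrogens and side chains won't bring it back.

So what would the docking see? There would be an empty polar cavity, lined with histidine nitrogens and next to Glu402, which is an inviting place for a cation. That is just where your protonated amine lands. In the real enzyme, Zn²⁺ occupies that space and would both block and repel it.

I therefore wouldn't conclude anything about the binding mode from this pose, because it is very likely an artefact of the missing metal. Agreement among three conformers doesn't help, since all three see the same faulty receptor, and the −8 kcal/mol score belongs to that receptor too. An indole in the hydrophobic S1′ pocket is plausible, but its placement here is tied to the misplaced amine.

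I'd prepare the protein again, retaining the catalytic zinc as Zn²⁺ along with the structural zinc and calcium ions, and leaving the coordinating histidine nitrogens unprotonated. Check that the crystallized inhibitor redocks within about 2 Å with its chelation intact, then dock JMV2894 again. I'd expect the charged amine to move elsewhere.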